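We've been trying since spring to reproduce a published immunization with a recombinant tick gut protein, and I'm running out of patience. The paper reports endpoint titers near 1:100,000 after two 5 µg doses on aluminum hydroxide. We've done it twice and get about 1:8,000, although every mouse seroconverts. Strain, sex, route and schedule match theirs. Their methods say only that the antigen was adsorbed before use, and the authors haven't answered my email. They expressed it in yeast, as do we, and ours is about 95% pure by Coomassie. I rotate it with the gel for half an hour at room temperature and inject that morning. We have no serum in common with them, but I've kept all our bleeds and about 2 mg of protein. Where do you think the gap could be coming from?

My best bet is that much of the gap lies in the ELISA. Endpoint titers can differ tenfold between labs, and two consistent runs with full seroconversion suggest your immunization works. I'd check these in order.

1. The assays may define or detect endpoints differently. Recalculate your existing curves with their cutoff, if stated, and confirm that the bleed days match. Then rerun a few saved sera using their coating concentration, blocker, secondary and development time. Where details are missing, compare 1 and 5 µg/mL coating and two conjugate dilutions, with naive serum alongside. If titers approach theirs while the negatives stay clean, the assay alone could explain the gap.

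2. The formulation may differ. Half an hour is usually enough for adsorption, but phosphate buffer or a basic protein can prevent good binding. Spin a fresh mixture and compare the supernatant with a no-gel control by micro BCA. If more than about 30% is free, switch to saline or Tris-buffered saline near pH 7, or try aluminum phosphate for a basic protein. Work out the salt in your final mixture too, since aluminum hydroxide in low-salt buffer can bind well yet immunize poorly. That may not hold for your antigen, but if salt is low, compare your mixture in mice with one containing about 140 mM NaCl, after rechecking binding. Also check whether their adjuvant dose means aluminum or aluminum hydroxide, which differ about threefold by mass.

3. The proteins may differ despite both coming from yeast. Coomassie purity says little about folding, glycosylation or aggregation, and particles can be much more immunogenic than monomer. Yeast-made Bm86, for example, forms particles. Run size exclusion, reducing and nonreducing gels, and an Endo H digest, and confirm the concentration independently. A few hundred micrograms should cover it. If yours differs from their description, revisit the purification.

Start with the ELISA, the adsorption check and the salt calculation, which take about two days and no mice. If all three checks come up empty, compare your current regimen with 20 µg doses, bleeding after both a second and a third injection. If your real goal is tick protection or another functional effect, test that before chasing their number, because your 1:8,000 may already be enough.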